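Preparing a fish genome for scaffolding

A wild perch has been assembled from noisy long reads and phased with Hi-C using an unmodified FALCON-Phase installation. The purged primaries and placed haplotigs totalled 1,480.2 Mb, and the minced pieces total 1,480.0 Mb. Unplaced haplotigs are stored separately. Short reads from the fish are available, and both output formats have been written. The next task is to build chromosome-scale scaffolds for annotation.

Length accounting decides whether this run can be used. FALCON-Phase can discard substantial sequence when structurally different haplotig ends fail to align, and placement must then be edited to retain entire haplotigs. Here, the minced pieces fall short of their input by only 0.2 Mb, so there is no appreciable trimming to repair. Keep the existing run. Perform the routine k-mer completeness check on both phases together, then scaffold and annotate the pseudohaplotypes. Save the unzip-style files for any later comparison of the two chromosome copies.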